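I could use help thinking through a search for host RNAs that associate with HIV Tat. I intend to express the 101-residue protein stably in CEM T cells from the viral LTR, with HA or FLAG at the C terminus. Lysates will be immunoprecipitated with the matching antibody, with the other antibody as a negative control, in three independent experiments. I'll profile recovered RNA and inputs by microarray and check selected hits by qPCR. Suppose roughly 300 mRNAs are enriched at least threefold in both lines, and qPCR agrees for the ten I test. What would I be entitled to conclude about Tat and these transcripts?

Your two tags deal well with the first risk, which is that an antibody or the beads recover particular RNAs by themselves. An artefact would have to enrich the same transcripts with both antibodies, yet only when each matches the tag on Tat. That is unlikely. Comparison with input likewise accounts for transcripts that are simply abundant or induced by Tat.

The more substantial limit is that Tat is very basic and also binds RNA-associated proteins, including P-TEFb. Some transcripts could be recovered through a partner, or bind after lysis. Both tags would reproduce this, and qPCR would confirm it, since it measures the same kind of pull-down. This could affect an appreciable part of the list, so it matters for any claim of direct binding in living cells. It does not undo the finding of selective association, which is what your search is designed to detect.

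You would be entitled to conclude that about 300 mRNAs reproducibly and preferentially associate with Tat-containing complexes recovered from CEM lysates, independently of which tag is used. The ten qPCR results support the array measurements, especially if you choose hits across the range of enrichment. This is a sound candidate set, although it does not yet show direct contact, regulation by Tat or relevance during infection. UV crosslinking of intact cells followed by stringent purification would be the next step for establishing direct binding in cells.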